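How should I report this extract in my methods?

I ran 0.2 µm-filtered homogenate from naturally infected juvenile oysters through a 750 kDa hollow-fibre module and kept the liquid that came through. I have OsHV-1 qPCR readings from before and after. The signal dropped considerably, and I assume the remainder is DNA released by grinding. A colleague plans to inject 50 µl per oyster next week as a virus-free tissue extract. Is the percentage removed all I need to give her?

Test whether that liquid kills susceptible oysters before anyone calls it virus-free. Inject separate groups with permeate, original feed or virus-free seawater, using her 50 µl volume, and compare survival. Until then, label it infectious.

A 750 kDa module can let through roughly one OsHV-1 genome in twenty, and some are inside infectious particles. If an injection of feed holds millions of genomes, the permeate can still deliver a hundred thousand or more and be about equally lethal. Give her the remaining dose, calculated as copies per µl multiplied by 50, because a percentage hides this.

You can examine your DNA explanation by counting SYBR Gold-stained particles on a 0.02 µm filter. Counts of the same order as genome copies argue against it, though phages also stain.

I would refilter at 500 kDa now and include that permeate in the survival assay, going lower if infectivity persists. That cutoff has little validation across modules and feeds. If your batch passes, report that it caused no detectable mortality at the tested dose.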